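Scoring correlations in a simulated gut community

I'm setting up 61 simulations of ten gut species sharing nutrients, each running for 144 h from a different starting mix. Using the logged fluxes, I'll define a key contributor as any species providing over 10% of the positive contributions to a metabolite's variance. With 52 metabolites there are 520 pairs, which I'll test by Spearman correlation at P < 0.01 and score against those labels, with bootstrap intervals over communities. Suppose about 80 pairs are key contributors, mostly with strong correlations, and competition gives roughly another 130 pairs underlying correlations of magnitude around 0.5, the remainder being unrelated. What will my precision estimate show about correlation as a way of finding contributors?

I picture one species taking up nutrients step by step. When a competitor starts abundant, my species gets less food and grows less, while the competitor releases its own products. By 144 h, my species' abundance can track a metabolite it never touched. It may have stopped growing by then, but fluxes accumulated over the run still record what it contributed.

I do wonder whether 520 uncorrected tests could generate most of the false links. There are about 310 unrelated pairs, so P < 0.01 admits roughly three by chance. With 61 communities, significance requires a correlation magnitude near 0.33, so an underlying 0.5 will be detected roughly 90% of the time. That gives about 120 links from competition. Chance would need to contribute around forty times more than expected to rival that.

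If I recover 70–80 true contributors, I expect precision of roughly 40%, with about 200 significant pairs overall. That would fairly show that, in this model, correlation finds most contributors but most of its hits are noncontributors, because competition creates real, indirect associations. False discovery rate correction would barely help. A much stricter cutoff could favour the stronger correlations, but would not itself distinguish contribution from competition.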